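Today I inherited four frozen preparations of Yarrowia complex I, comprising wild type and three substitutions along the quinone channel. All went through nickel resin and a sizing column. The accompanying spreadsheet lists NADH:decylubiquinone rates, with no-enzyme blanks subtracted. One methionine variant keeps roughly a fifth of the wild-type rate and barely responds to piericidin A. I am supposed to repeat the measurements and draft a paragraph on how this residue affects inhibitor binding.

A low rate that ignores piericidin, measured with NADH in a Yarrowia preparation, is just what stray NDH2 would produce. That alternative dehydrogenase can come through both columns in unpredictable amounts, and blanks without enzyme cannot reveal it. My variant could be completely dead.

I cannot simply subtract the inhibited rate, because a channel substitution might confer real resistance. I need deamino-NADH, which complex I accepts and NDH2 hardly uses. I will give every preparation 200 µM of it with 200 µM decylubiquinone, plus or minus 1 µM piericidin, and follow A340 minus A380 beside matching NADH wells. I will also look for an extra SDS-PAGE band around 60 kDa.

If the variant's deamino-NADH rates both sit at the level of inhibited wild type, I will write that activity is undetectable. I will leave that number unscaled, since dividing by a low complex I content would only enlarge the background. If it stays well above that floor with piericidin present, I will titrate the inhibitor before writing anything about resistance.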